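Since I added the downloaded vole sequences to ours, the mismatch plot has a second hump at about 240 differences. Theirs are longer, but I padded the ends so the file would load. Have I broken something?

Almost certainly the padding is being counted as differences, which is easily undone. Comparisons between your sequences and the longer ones would each gain the same number of false differences, creating a second hump. Check whether the length difference is roughly 240 bases.

Go back to the unpadded files, align everything together with MAFFT or MUSCLE, and trim to the region all the sequences cover. Padding only makes the lengths equal, so it can also leave the bases out of register. Look over the result in AliView or MEGA, and drop any very short sequences rather than trimming everything to match them. If a few ragged ends remain, code them as missing data (? in Arlequin) and check that those sites are excluded.

Then rerun the plot, along with any diversity or neutrality statistics from the padded file. Your own sequences analysed alone should give the same result as before if you've kept the same sites.

If the hump survives, make a quick neighbour-joining tree and BLAST a sequence from the outlying group, looking for reverse complements, a different gene or a mislabelled species. A gap of 240 differences is far too large for variation within a vole species in an ordinary mitochondrial fragment, although a hump at a few dozen or fewer could reflect real regional lineages.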